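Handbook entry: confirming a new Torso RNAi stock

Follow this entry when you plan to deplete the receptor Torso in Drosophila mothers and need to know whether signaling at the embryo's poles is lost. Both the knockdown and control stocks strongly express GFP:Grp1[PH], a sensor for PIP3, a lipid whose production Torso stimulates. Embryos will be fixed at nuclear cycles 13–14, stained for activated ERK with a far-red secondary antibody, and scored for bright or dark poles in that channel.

Score the poles in the ordinary way. Polar brightness misleads when it comes from strongly expressed GFP:Grp1[PH] in early fly embryos, because that sensor is enriched at both ends even without maternal Torso. These stocks carry the sensor, but you will be scoring activated ERK. This kinase is a separate downstream readout, and its polar staining disappears after Torso knockdown in Drosophila.

1. Collect embryos from knockdown and control mothers in parallel. The controls should have a normal Torso pathway, since they define what full signaling looks like.
2. Fix and stain both collections with the same solutions and incubation times. Uneven handling can change staining strength and imitate a difference in signaling.
3. Include a DNA stain, and use nuclear density to select embryos at cycles 13–14. This keeps age differences out of the comparison.
4. Set the far-red exposure on the controls, avoiding saturation, and keep it for every slide. Controls should show a stained cap at each end. Those caps demonstrate that the antibody worked, which gives a dark pole its meaning.
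5. Image embryos from the side, focusing midway through their depth. Both poles and the middle of the embryo can then be compared in one picture.
6. Score each pole against the middle, with genotypes concealed so that expectations cannot influence faint calls. Keep a record for every embryo, because RNAi can be uneven.
7. Read missing caps as loss of detectable Torso signaling, and retained caps as an incomplete knockdown. This reading is justified because the caps depend on the receptor.

Whatever holds the lipid sensor at the poles, its green fluorescence plays no part in this score, so it needs no controls of its own. If the control embryos have caps and the knockdown embryos lack them, accept the stock and begin your experiments.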